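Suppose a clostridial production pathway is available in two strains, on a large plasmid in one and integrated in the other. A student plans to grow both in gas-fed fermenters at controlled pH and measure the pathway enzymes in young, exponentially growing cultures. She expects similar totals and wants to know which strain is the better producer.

Plasmid and integrated strains can have similar enzyme totals early yet differ nearly threefold by stationary phase. This is known for Hex#15 in *Clostridium ljungdahlii* on CO2/H2 at one integration site, and should be checked in other systems.

**1. Would her expected result show that the strains produce equally well?**

No. In the known case, the plasmid strain's total drops by over a third while the integrated strain's climbs by about half. Her sample would come too soon to reveal such a split.

**2. How should she run the comparison?**

She should find each strain's plateau in a pilot, then grow parallel triplicates with equal gas, pH and antibiotic, provided both are resistant. Otherwise, treatment differences become mixed with strain differences. She should quantify enzymes against peptide standards in early exponential phase and again as each strain becomes stationary.

**3. Should she discard a strain whose enzyme level declines?**

Not on that evidence, since it may still produce well. She should wait for production to level off and select the strain with the higher titer.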